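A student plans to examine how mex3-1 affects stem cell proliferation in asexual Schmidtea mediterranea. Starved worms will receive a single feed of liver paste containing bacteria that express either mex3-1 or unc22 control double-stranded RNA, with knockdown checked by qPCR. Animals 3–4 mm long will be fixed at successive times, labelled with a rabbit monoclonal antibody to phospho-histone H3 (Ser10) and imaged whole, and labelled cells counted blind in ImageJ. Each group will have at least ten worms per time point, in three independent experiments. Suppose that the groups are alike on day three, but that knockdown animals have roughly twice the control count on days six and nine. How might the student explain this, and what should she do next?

The likeliest explanation is that mex3-1 normally limits the pool of dividing stem cells (neoblasts), for example by helping their daughters to differentiate. She should next test whether knockdown animals gain neoblasts while losing differentiating progeny.

Phospho-histone H3 marks mitotic cells, and neoblasts are essentially the only dividing cells in asexual planarians, so the result means that about twice as many are in mitosis at a given moment. The delay is reasonable, because existing protein must decay and extra cells take time to accumulate. Feeding itself causes a burst of mitosis, but both groups were fed alike, so this cannot explain the later difference.

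The count does not identify the mechanism. There could be more neoblasts, the same number dividing more often, or cells spending longer in mitosis. To distinguish these, she should measure neoblast abundance by piwi-1 in situ hybridisation or flow cytometry, and label S-phase cells with a pulse of BrdU or F-ara-EdU. More neoblasts and more S-phase cells would support an expanded pool, whereas more mitotic cells without more DNA synthesis would suggest a mitotic delay.

She should also stain for the progeny markers prog-1 and AGAT-1, and follow the labelled cells into differentiated tissues. If neoblasts accumulate while progeny decline, the best reading is that mex3-1 is needed for differentiation, and she would expect the animals to regenerate poorly despite their extra mitoses.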